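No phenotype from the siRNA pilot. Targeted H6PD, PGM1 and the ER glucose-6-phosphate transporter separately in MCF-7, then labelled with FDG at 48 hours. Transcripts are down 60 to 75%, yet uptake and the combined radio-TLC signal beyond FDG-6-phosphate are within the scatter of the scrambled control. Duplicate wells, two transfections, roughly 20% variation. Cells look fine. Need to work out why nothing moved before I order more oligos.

My best bet is that too much protein remains. A 60 to 75% transcript drop at 48 hours can leave plenty of a stable enzyme, and what remains may easily handle tracer amounts of substrate. I'll use the existing oligos for a 48, 72 and 96 hour time course, checking protein or activity, and retransfect on day three if depletion stalls.

The readout could also be hiding an effect. Uptake mostly reflects transport and hexokinase, so it needn't move, and the combined TLC signal pools different branches, so one product could fall while another rises. I need individual metabolites as fractions of total activity, ideally by anion-exchange radio-HPLC. First I'll reintegrate any separable peaks on the existing scans.

The pilot was also too small to exclude a modest change. With 20% scatter, detecting a 30% difference takes about eight independent replicates per group, fewer if pairing removes day effects. I'll start with triplicate wells across four transfections, each with its own scrambled control, and normalise uptake to protein.

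The blot decides the order. If protein persists, I'll optimise delivery, then try new oligos or CRISPR. If it falls by more than about 80% and resolved metabolites stay flat, these steps probably aren't limiting, and a knockout will tell me more than further siRNA.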